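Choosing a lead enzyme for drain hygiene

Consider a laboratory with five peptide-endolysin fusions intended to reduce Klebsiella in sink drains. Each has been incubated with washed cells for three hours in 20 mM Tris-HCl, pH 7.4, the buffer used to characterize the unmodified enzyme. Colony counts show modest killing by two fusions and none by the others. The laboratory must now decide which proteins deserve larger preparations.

This ranking may reflect the assay liquid as much as the proteins. Changing the buffering compound, or raising pH by about half a unit, can turn an apparently inert fusion into one that kills by orders of magnitude. The effect is sparsely documented and unexplained, and the parent enzyme's preference does not reliably predict it.

Rank the five only after putting them all through one grid: Tris and HEPES, both 20 mM, both at pH 7.4 and pH 8.0. Set the pH at the incubation temperature of 37°C and start near a million CFU/mL. Count neutralized samples immediately and after 1, 3, 6 and 12 hours, since killing may emerge late. Subtract the log10 treated count from the log10 count of a storage-buffer control sharing the same buffer, pH and time. Exclude conditions that kill the control, and verify new positives with three independent cultures.

A fusion recovered this way is conditionally active. Whether it tolerates the salts, grime and cool temperatures of a drain requires another experiment.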